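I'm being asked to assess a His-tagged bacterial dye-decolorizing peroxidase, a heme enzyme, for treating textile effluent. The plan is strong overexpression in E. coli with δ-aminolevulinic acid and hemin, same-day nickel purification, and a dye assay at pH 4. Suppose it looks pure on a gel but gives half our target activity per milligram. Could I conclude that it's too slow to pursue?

I'd be judging a catalyst by weight without knowing how much of that weight is equipped to react. Copies missing their cofactor add mass and no activity, so they drag the apparent performance down while looking identical on a gel.

CYP152 P450s can be about half heme-free after similarly supplemented growth, for reasons still unclear. This peroxidase is a different fold, so that only raises a suspicion, but such a deficit would explain the whole shortfall and make me reject a good candidate.

Before deciding, I'll measure heme per protein. If it's low, I'll borrow the treatment that takes CYP152s to about 75% occupancy: 0.02 mg hemin per mg total protein in clarified lysate, held for 16 hours before spinning and purifying. I'll try it on a small portion beside an untreated one, desalting both. If refillable apoprotein is the trouble, occupancy and activity per milligram should rise together.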